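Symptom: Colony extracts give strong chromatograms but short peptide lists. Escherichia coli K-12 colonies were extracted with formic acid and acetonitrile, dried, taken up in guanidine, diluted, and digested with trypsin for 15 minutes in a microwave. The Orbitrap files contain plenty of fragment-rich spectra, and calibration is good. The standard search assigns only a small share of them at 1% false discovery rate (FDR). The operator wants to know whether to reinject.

Search the existing files again with five missed cleavages allowed. A brief, hot digest can leave most peptides with several uncut sites. At the usual limit of two, their sequences are never scored, so reinjection would mostly collect more unassigned spectra. The search report cannot reveal this, because it lists only what the settings permit.

1. Calculate M = z × (m/z − 1.0073) for every fragmented precursor, assigned or not. Thorough digests fall mostly below 3,000 Da. Around half or more above that suggests incomplete cleavage.
2. Permit peptides up to about 6,000 Da, with length and charge limits wide enough for your precursors.
3. Search representative files at two, three, four and five missed cleavages, keeping FDR and everything else fixed. Go higher if counts still climb.
4. Apply the smallest limit near the plateau to the whole batch.
5. Confirm that new matches contain extra uncut sites and score well above decoys, and check charge assignments on a few large isotope envelopes.

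Expect two to three times as many peptides, though not necessarily proteins. That estimate has a narrow basis, so let step 3 confirm it.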